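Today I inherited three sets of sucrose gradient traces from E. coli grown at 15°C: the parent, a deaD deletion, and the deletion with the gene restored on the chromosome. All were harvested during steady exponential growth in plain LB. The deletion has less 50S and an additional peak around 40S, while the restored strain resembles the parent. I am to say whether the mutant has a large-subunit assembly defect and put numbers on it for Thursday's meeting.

Is there any reason to distrust that peak? I would hesitate if these cells had spent hours in an antibiotic. Even vancomycin, which acts on the wall, can leave a roughly 40S particle after about a doubling at this temperature, perhaps through lysis. With such samples I would need early time points, composition and a chase before saying "precursor."

These cultures, though, were growing steadily in plain LB. There was no drug exposure to injure them, so a panel of antibiotic controls would answer nothing. DeaD is an established 50S assembly factor, and putting the gene back removes the peak. The ordinary reading holds.

I will subtract the baseline, integrate the 30S, 40S, 50S and 70S regions with the same boundaries throughout, and divide each area by the total ribosomal A260 in that trace. That allows for unequal loading. Then I will plot the replicates for all three strains and report a large-subunit assembly defect caused by losing deaD and corrected by restoring it.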